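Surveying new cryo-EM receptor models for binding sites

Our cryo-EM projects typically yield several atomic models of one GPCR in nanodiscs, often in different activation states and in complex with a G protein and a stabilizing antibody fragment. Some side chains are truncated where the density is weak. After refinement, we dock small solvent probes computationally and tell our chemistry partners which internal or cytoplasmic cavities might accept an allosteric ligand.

1. Extract the seven transmembrane helices with their loops, and complete the truncated residues. Partner proteins divert probes, and absent atoms create spurious cavities.

2. Process the model with FTMap and FTSite. They complement each other, because FTMap scores separate hot spots by probe clusters and FTSite scores grouped ones by probe-protein contacts.

3. Retain every cavity that holds FTMap hot spot 0, 1 or 2 or coincides with one of the first three FTSite sites. This step matters most. Do not demand the 16 clusters customary for soluble proteins. However the coordinates were obtained, a GPCR's allosteric cavity competes for probes with orthosteric and lipid sites, and it may bind a potent compound while attracting only half that number.

4. Before rejecting a cavity, combine the counts of its hot spots centered within roughly 5 Å of one another. Retain it if the sum ranks among the best three, since a divided signal can hide a good site. This practice rests on few cases, so record when you use it.

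5. Treat all states and any deposited structures likewise, accepting cavities that succeed once. A site may be open in just one conformation. Schedule follow-up by count, but impose no reduced minimum, because none has been shown to work.

6. Display the modeled ligands and lipids over the results. The highest scorer is often an orthosteric or lipid site and should be labeled accordingly.

7. Run controls from the same family with their known modulators deleted. A hot spot within 5 Å of the modulator's position counts as recovery. Extend the rank limit if controls are missed, as can happen with deep class C sites.

8. Tell the chemists that the list is provisional. Nobody has measured how often it includes false sites, and experience comes mainly from modulator-bound crystal structures, so unbound models may perform worse. Neither program is built for the protein-membrane boundary, so leave that surface unjudged.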